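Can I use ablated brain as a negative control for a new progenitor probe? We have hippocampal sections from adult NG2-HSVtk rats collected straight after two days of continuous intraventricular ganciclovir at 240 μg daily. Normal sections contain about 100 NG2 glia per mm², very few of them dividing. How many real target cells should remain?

Multiply your normal density by less than 0.01, which leaves under one cell per mm². Expect roughly 85% to disappear by day one and over 99% by day two. Low resting division is misleading because survivors divide to replace dead neighbors, apparently exposing nearly all of them to the drug. Your sections should therefore be almost free of target cells. Labs report mixed results, so first count NG2/Olig2 double-positive cells in an adjacent section on the infused side. Pericytes and debris will still stain for NG2 alone.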